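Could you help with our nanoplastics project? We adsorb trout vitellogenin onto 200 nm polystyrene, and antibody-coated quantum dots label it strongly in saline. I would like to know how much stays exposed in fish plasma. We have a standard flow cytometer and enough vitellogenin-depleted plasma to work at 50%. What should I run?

Most people would expose, wash and stain, but washing removes loose proteins that probably screen epitopes. Staining within plasma may give only 5–20% of the saline signal, although trout needs checking.

Use about 10¹¹ particles/mL throughout, so that many faint particles form each event. Titrate probe in both media, agitate for an hour, read unwashed, and compare background-subtracted plateaus.

Also stain plasma-exposed, washed particles in saline, and read prestained, washed particles in plasma. If both match the saline sample and residual free vitellogenin is negligible, plasma is hindering binding.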